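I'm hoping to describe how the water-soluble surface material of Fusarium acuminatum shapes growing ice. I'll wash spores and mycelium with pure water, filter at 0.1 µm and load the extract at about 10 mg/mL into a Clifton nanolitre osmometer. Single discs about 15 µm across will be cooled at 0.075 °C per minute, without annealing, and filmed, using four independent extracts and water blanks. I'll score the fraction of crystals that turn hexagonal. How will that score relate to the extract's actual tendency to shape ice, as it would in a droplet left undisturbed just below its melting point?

Slow cooling and co-extracted salts might seem capable of producing facets by themselves. However, ice growing just below its melting point in water or dilute salt stays a rounded disc, because its edges are molecularly rough. Solutes at 10 mg/mL mainly lower the melting point, by a few tenths of a degree at most. Sixfold dendrites need greater supercooling and look different from flat facets, and the blanks test the cooling regime.

The surrounding oil and the filter could remove surface-active proteins. As a rough estimate, a 1 nL droplet holds 10 ng of material, while a monolayer at its oil boundary takes 0.1 ng. Only a scarce, selectively adsorbed component would be seriously depleted. The soluble Fusarium nucleators pass 0.1 µm filters and tolerate freezing, so filtration and the initial freeze should spare them.

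Omitting annealing shortens the time for binding, but this ramp takes 80 seconds to cool by 0.1 °C, while small proteins diffuse across 15 µm in a few seconds. Only unusually slow binders would be missed.

The score should therefore track the extract's actual shaping tendency at this concentration, with no substantial bias expected. Hexagons during early growth, alongside round discs in the blanks, would indicate real ice-binding material.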